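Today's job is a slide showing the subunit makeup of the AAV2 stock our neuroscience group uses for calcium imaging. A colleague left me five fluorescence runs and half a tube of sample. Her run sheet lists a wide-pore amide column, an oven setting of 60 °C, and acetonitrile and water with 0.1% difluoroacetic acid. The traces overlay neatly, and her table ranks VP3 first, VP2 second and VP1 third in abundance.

That second place for VP2 could come from the oven. On a hot HILIC column, VP1 spills into VP2's integration window, and their ratio can shrink to about half its cool value. Neat overlays only tell me that the split is consistent. I'll reinject at 25 °C on a shallow gradient, wait for the later peaks, and look for a deeper valley between the two. If VP1 gains what VP2 loses, overlap explains the shift, and I'll use the cool run. If they remain merged, they share one bar on my slide.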